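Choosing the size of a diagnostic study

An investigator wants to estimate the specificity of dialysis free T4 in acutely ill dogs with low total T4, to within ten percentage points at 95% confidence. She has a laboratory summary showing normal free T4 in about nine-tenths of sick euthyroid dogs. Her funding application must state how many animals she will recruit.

Low free T4 occurs mostly alongside low total T4, so an overall summary overstates specificity in this subgroup. Plausible values extend from roughly 40% to above 95%. Findings disagree for unresolved reasons and can depend heavily on measurement conditions, so check the laboratory's own subgroup rate, p. Lacking that, use the most demanding value, 0.5, in n = 1.96² × p(1 − p)/0.1². This requires 97 euthyroid dogs, whereas 0.9 suggests only 35. Because low results during illness do not prove hypothyroidism, confirm status after recovery, two to four weeks after discharge, and recruit extra dogs to cover losses.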